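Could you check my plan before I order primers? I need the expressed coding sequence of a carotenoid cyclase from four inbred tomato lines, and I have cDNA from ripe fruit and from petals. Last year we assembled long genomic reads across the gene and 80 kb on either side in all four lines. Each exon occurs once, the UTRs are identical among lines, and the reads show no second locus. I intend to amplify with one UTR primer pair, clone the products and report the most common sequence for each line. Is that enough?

A hasty result here would report a polymerase error or an incompletely spliced message as the line's coding sequence. Comparing several clones guards against both, and your plan is sound.

The most common clone can mislead when a gene has duplicated first exons that splice onto shared downstream exons. If their 5′ UTRs differ, a forward primer may strongly favor one transcript, even in an inbred line. When the locus structure is unknown, you should therefore use at least two non-overlapping forward primers from the start. Your long reads already show one copy of every exon and identical UTRs in all four lines. There is no competing copy for the primer to favor, so one pair will do.

1. Place a forward primer in the 5′ UTR and a reverse primer in the 3′ UTR, so that neither covers any coding bases.
2. Amplify each line with a proofreading polymerase, keeping fruit and petal cDNA separate. Include a water control and a control made without reverse transcriptase.
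3. Clone all product sizes, since an additional band may be a splice variant.
4. Sequence about twelve clones per reaction across the whole insert, and tally each reaction separately.
5. Align the clones with that line's own genomic sequence. A change found in one clone and absent from the genome is most likely a copying error. Check length differences against the exon boundaries.
6. Report the majority sequence for each line, and list any recurring splice variants alongside it.

If you later want to say whether a line has a working gene, test that by complementation, because an intact coding sequence does not establish activity. For the present question, go ahead and order the single pair.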